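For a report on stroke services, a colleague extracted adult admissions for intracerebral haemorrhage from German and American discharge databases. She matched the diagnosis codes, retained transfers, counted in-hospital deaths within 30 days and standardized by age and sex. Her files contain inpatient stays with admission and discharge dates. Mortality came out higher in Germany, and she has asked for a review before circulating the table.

The table may compare different populations, because billing rules decide who becomes an inpatient. Germany normally bills a death shortly after arrival as an inpatient stay. An American hospital may bill the same death as an outpatient emergency visit, which never reaches her file. Each omitted case is a death, so even a few can flatter the American rate. Matching codes and standardizing cannot recover them.

She should revise the analysis as follows.

1. Establish how each system records haemorrhage patients who die before admission. Tabulate deaths by length of stay, treating an unusually small day-zero share as a sign of missing deaths.
2. Retain the conventional rate D/N, where N counts inpatient cases and D their hospital deaths within 30 days.
3. Identify stays with identical admission and discharge dates. Use the dates themselves, since a length-of-stay field may round zero up to one.
4. Count these stays, N0, and their deaths, D0, and calculate (D − D0)/(N − N0). This is the essential change, and it must remove both survivors and deaths in both countries.
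5. If emergency records become available, count deaths without admission that list the haemorrhage first, E. Calculate (D + E)/(N + E) as a separate correction wherever inpatient files omit them. Add nobody who was transferred or released alive. Check that the two corrections agree and that adding E brings the day-zero shares together.
6. Standardize every version by age and sex under the same transfer rule, and present conventional and aligned ratios together. Examine transfer exclusion and comparable clinical subgroups separately.

Evidence for this approach comes only from myocardial infarction in these two countries, so her own checks must show whether it matters for haemorrhage. Exclusion understates absolute mortality, discards deaths that may reflect early care, and misses overnight stays under 24 hours. A gap that persists could still arise from severity, coding, length of stay or prehospital deaths.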